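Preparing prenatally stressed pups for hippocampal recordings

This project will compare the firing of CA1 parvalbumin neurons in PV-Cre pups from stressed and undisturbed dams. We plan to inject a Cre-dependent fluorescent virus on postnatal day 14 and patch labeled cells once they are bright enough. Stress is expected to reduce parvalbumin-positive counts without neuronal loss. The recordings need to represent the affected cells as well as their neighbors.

1. Fix about three pups per group on day 14. Stain Cre alongside parvalbumin protein and, separately, its transcript. Parvalbumin alone can understate viral access: in neonatal prefrontal cortex after prenatal valproate, extra neurons lack it yet contain Cre. Whether stressed hippocampus follows suit needs checking.
2. Compare Cre totals and parvalbumin-negative fractions. Stable totals with a larger negative fraction support using virus alone. Falling totals call for earlier injection or a lineage reporter.
3. If Cre holds, pilot the injection on day 14, since the stain speaks only for that age. HSV-DIO-GFP labels neonatal cortex within three days at 1 µL per site, 1 × 10^6 infectious particles/mL and 100 nL/min. Start there, although AAV might serve equally well.
4. Inject Cre-negative pups too, because missing parvalbumin is no measure of leak.
5. Patch fluorescent cells without preselection, fill them with biocytin, and stain afterward. Excluding negative cells could erase the stress effect, so keep their recordings and ascribe only their excess over controls to stress.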